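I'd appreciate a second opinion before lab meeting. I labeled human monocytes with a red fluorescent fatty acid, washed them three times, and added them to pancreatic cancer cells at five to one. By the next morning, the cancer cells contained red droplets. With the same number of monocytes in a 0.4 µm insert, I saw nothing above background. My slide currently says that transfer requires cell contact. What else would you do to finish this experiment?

Hold that conclusion until you have tried unfiltered conditioned medium. Your insert changed two things at once: it kept the cells apart, and it limited the size of what could travel between them. Albumin-bound fatty acids and exosomes of roughly 30–150 nm fit through. Microvesicles approaching 1 µm and released lipid droplets may not.

Here is the experiment I would run.

1. Label and wash the monocytes as before. Keep the third wash to test on recipients for leftover probe, then culture the monocytes without dye for about 24 hours.
2. Pellet the cells at 300 × g for five minutes. Take the supernatant together with any floating fat, and look under the microscope to make sure no monocytes came along.
3. Use it straight away. Skip the customary 0.22 or 0.45 µm filter, any faster spin, and the freezer, since each could cost you the large carriers.
4. Put about 500 µL on each well of cancer cells in a 24-well plate. Set up inserts in parallel, keeping the equivalent of five donors per recipient in both formats.
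5. Give additional wells the same medium after passage through a 0.4 µm filter. Also filter albumin-bound probe on its own, so that sticking is not mistaken for sieving.
6. Collect confocal stacks at 6 and 24 hours to confirm that label is inside, and keep going if it is only beginning to appear.
7. Subtract background, then compute 1 − (filtered signal / unfiltered signal) to see what proportion the filter removed.

If unfiltered medium works while inserts stay dark, change the slide to say that transfer occurs without contact. Large carriers would be plausible, but that interpretation rests on little evidence, so isolate and image them before naming one. If both routes work this time, some carriers are small. If both fail while a concurrent mixed culture succeeds, you have grounds to suggest contact dependence.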